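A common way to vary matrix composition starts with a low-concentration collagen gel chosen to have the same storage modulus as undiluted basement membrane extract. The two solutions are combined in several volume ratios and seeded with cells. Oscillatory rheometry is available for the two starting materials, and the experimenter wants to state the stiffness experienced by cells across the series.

Begin with how a rheometer reading arises. Stress travels through connected strands, and extra protein adds both strands and links. Hence G′ is proportional to cⁿ, with n around two to three for collagen.

Next, conserve mass. A blend with extract fraction f multiplies the collagen concentration by 1−f and the extract concentration by f.

Finally, assume that the networks simply add, with pure moduli Gc and Ge:

G′(f) = Gc(1−f)^a + Ge·f^b.

Whenever both exponents exceed one, the weights sum to less than one. Equal starting moduli thus do not imply equal blends. Squaring, for example, predicts half the stiffness for equal volumes. Pore filling would have to repay that deficit, along with any broken fibril connectivity.

The working expectation is unchanged G′ around 25% extract, better than calculated, but gels softer than either parent at 50–75%. Neither the formula nor those positions is well established.

Therefore, find a and b by plotting log G′ against log concentration for each material, and measure every blend in triplicate. An excess over the calculation points to reinforcement, and a shortfall points to interference. Report the measured moduli.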